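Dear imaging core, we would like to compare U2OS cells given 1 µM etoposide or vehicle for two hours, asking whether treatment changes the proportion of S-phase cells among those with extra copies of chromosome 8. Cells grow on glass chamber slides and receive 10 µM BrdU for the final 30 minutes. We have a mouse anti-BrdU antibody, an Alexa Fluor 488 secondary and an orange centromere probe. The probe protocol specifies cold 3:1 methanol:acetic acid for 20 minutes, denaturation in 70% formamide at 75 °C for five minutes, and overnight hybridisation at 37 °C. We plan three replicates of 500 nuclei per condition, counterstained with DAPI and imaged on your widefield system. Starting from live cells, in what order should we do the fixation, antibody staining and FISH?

The order depends on what each step does to the next. Anti-BrdU antibodies need single-stranded DNA, so staining first would require its own denaturation, usually with hydrochloric acid, which can weaken FISH and DAPI signals. We would then expose the bound antibodies to hot formamide, which could strip them. If we do FISH first, one denaturation serves both purposes.

Could the DNA reanneal overnight and hide the BrdU again? Some will, but fixed chromatin reanneals incompletely, and a 30 minute pulse at 10 µM normally leaves plenty to detect. Could antibody staining remove the probe? A centromeric hybrid that survives the stringency wash should be stable in PBS at room temperature. Methanol and acetic acid damage many protein epitopes, but BrdU is part of the DNA, so we need no separate aldehyde fixation. Standard filters also separate the green and orange signals well.

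We should also consider the drug. Etoposide slows replication, so treated S-phase nuclei may be dimmer, and faint ones could be scored negative. At 1 µM for two hours we would expect reduced incorporation rather than none, and the resulting breaks should not prevent hybridisation to a large repeat array. That gives us no reason to change the order, though it favours setting the threshold against unlabelled cells.

So we finish the BrdU pulse, rinse in PBS, fix in cold 3:1 methanol:acetic acid for 20 minutes and air dry. With the chambers removed, we denature in 70% formamide at 75 °C for five minutes, dehydrate through cold ethanol, add the probe prepared as directed and hybridise overnight at 37 °C. After the stringency washes, we move to PBS without letting the slides dry, block, apply anti-BrdU and then the Alexa Fluor 488 secondary, wash, counterstain with DAPI and mount. We include a well without BrdU to set the threshold. We can be confident in this sequence of fixation, FISH and then antibodies, with no added acid denaturation.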